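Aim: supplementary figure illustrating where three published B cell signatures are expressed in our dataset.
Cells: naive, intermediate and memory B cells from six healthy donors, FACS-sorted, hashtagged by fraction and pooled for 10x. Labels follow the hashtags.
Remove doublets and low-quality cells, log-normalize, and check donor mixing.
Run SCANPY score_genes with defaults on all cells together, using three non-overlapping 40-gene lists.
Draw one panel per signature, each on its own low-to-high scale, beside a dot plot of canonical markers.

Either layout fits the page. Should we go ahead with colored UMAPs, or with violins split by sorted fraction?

The cell labels come from sorting and hashtags, so the three fractions are defined independently of the expression data being scored. That makes it possible to show where each signature is expressed without the circularity of comparing clusters built from some of the same genes. Pooling the fractions also limits technical differences between them, and doublet removal and donor mixing are already covered.

The scoring suits this purpose. SCANPY subtracts the average of expression-matched control genes, and running it on all cells together gives every fraction the same reference genes for a given signature. Scores from different lists are not directly comparable, but separate panels with their own low-to-high scales make no such comparison. The lists do not overlap, so shared signature genes cannot create artificial agreement. Treating cells as independent replicates would matter for significance tests, but this figure is descriptive.

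The choice therefore comes down to readability. Colored UMAPs are good at showing gradients and small pockets of high expression, but readers would have to match regions to sorted fractions, and overlapping points can hide modest differences. These closely related B cell populations may also blend together in the embedding. Violins put the known fractions directly on the axis and show the spread and overlap of their scores, including whether intermediate cells fall between the other two. They also pair naturally with a marker dot plot grouped the same way.

Go ahead with violins split by sorted fraction, one panel per signature, with the analysis as written.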